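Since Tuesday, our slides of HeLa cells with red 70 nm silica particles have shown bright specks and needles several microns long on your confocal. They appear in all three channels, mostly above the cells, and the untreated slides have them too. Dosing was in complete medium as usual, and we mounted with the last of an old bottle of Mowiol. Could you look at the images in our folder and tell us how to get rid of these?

I can't open your folder from here, but my best bet is crystals or precipitate from the old Mowiol. Their presence on untreated slides rules out the silica, and their position above the cells points to the mountant. The last of a bottle has often concentrated through evaporation and collected dried material from the neck. Signal in all three channels fits reflected laser light or broad autofluorescence.

Use a fresh batch, warmed to room temperature and spun at about 5,000 g for 15 minutes, and pipette from the top. Cure the slides flat overnight in the dark, and freeze the remainder in small aliquots at minus 20 °C.

The next likeliest cause is salt from PBS drying on the coverslip. Dip each coverslip briefly in ultrapure water, touch its edge to a tissue and mount before the cells dry. Less likely is precipitate in the fixative or wash buffer, which you can remove by making them fresh and filtering at 0.2 µm.

To tell these apart, mount three clean coverslips without cells: one in any remaining old Mowiol, one in fresh, and one in fresh after your usual fixation and washes. Image them after curing, at your usual settings. Needles only in the first implicate the bottle, while needles in the third point to your solutions. If all are clear, check a live, untreated dish under phase contrast for precipitate in the medium. Should fresh Mowiol also give trouble, switch to a commercial mountant such as ProLong.

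You can probably rescue the existing slides, since Mowiol is water soluble. Remove any sealant, soak them in PBS at 37 °C until the coverslips slide off unaided, then wash, dip in water and remount. Try an untreated slide first. Avoid counting particles from the affected images if you can, because small specks could pass for silica in the red channel.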